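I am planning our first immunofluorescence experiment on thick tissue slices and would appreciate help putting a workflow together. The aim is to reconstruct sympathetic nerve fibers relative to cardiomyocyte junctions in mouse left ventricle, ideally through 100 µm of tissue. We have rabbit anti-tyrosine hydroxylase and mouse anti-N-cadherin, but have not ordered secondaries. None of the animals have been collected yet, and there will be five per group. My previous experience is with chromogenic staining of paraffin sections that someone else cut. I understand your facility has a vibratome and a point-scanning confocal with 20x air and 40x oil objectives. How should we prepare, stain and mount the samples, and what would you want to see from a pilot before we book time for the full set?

I would stain free-floating 100 µm vibratome sections and clear them, since uncleared myocardium becomes dim within a few tens of microns. Perfuse with PBS then 4% PFA, postfix for 4 hours at 4°C, embed in 4% agarose and cut parallel to the ventricular wall.

Block overnight in 5% donkey serum with 0.5% Triton, adding anti-mouse Fab fragments to mask endogenous IgG, then wash. Rock in primaries for three days at 4°C, starting around 1:500 for tyrosine hydroxylase and 1:200 for N-cadherin. Follow with two days in highly cross-adsorbed donkey anti-rabbit Alexa 647 and anti-mouse Alexa 568 at 1:500, avoiding the autofluorescent green channel. Wash for several hours after each incubation.

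Clear and mount in a medium near refractive index 1.52, such as RapiClear 1.52, using a spacer and #1.5 coverslip. Survey at 20x and acquire at 40x with 0.5 µm steps, checking that its working distance is sufficient.

Pilot two spare mice, including no-primary and single-stain controls. Since PFA can mask N-cadherin, perfuse one with 3% glyoxal in PBS instead and postfix overnight at 4°C. Omit the acetic acid and ethanol in brain recipes, which can dim the discs. Adopt glyoxal only if tyrosine hydroxylase, slicing and clearing also hold up, as these are less certain.

I would want side views showing continuous fibers and crisp discs throughout, plus the time per stack. A dim middle means poor antibody penetration, so incubate longer or cut at 50 µm. Steady fading with depth means inadequate clearing. If N-cadherin is weak everywhere, shorten PFA fixation or try citrate retrieval at 80°C for 30 minutes.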